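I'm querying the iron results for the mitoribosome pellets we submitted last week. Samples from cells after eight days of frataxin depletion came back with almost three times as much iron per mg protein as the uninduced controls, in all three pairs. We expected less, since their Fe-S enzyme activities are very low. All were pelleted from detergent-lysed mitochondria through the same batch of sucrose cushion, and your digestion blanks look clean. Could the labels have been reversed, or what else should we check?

A label reversal is possible, but the likelier explanation is that the extra iron is real and isn't in the ribosomes. Frataxin-deficient cells act iron starved and import more, and their mitochondria can accumulate it as insoluble ferric phosphate or oxide particles, which can survive detergent and pellet through sucrose. Low Fe-S enzyme activities fit with that. Carryover varies between preparations, so it needs checking in yours. The mitoribosome's three [2Fe-2S] clusters amount to only about 0.2 µg of iron per mg protein, so a little aggregate would swamp them. Compare your absolute values with that figure, as anything well above it points to other iron.

Ferritin is the next candidate, because iron-loaded ferritin also pellets with ribosomes and can contaminate the controls too. Blot for it, including the mitochondrial form if your cells express it. The third possibility is a lower protein yield from depleted cells, which would inflate the ratio over a constant iron background. Comparing iron and protein per pellet separately will show that straight away. Clean digestion blanks don't cover your buffers, so include a mock cushion run next time.

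To settle the labels, blot retained mitochondria or lysate for frataxin and match the tube identifiers to the report. If you kept some of each submitted pellet, send it again under coded names, along with whole mitochondria. Higher iron in the depleted mitochondria would support accumulation.

For the next preparation, clear the lysate at about 30,000 g for 20 minutes, then run the resuspended cushion pellet on a 10 to 30% sucrose gradient. Submit fractions across the whole gradient, including the bottom, and blot them for mitoribosomal proteins and ferritin. Ribosomal iron should follow the subunit and monosome peaks, whereas aggregates should spread or sink. Express it per ribosome, using A260 or rRNA, since cluster loss can destabilize the subunits.

If the peaks still overlap, immunopurify through a tagged subunit and try an earlier harvest, around day four, when less iron should have built up. Aggregates may come down with beads too, so include a control pulldown from depleted cells. If your aim is to show that the ribosome binds iron specifically, deplete the proteins ligating all three clusters instead, checking assembly and that total iron stays unchanged. For now, these results can't tell you whether the ribosomes have lost their clusters.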